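Dear student,

In prime editing, a guide search should find somewhere to nick the second DNA strand only after editing, limiting errors. Searching beside Cas9's favourite motif, NGG, often finds nothing, although the weakly recognised NAG can suffice.

Drug modellers likewise keep only receptor models that hold one compound in its crystal pose. They can lose their best screening model, possibly because a pocket shaped around an odd pose suits other compounds. Both rules demand something that a useful candidate can lack.

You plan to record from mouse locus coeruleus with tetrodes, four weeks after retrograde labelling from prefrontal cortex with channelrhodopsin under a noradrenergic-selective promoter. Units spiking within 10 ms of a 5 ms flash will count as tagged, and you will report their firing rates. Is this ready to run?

You too have a test modelled on ideal candidates, and such tests shed the weak ones. Prompt spiking is your NGG or crystal pose, and faintly expressing cells, which charge slowly, are your overlooked candidates. I suspect you would sample mainly strong expressers.

Your deadline does guard against excitation through synapses. In rats, however, these cells appear to inhibit their neighbours, and strict timing loses roughly a third to a half of light-excited units. Results differ between labs, so check this in your mice.

Confirm that expression stays within dopamine β-hydroxylase-positive cells, and test opsin-free animals. Pilot ten to twenty 1 s pulses at about 20 mW, 15–20 s apart. Look for consistent increases over the preceding second (p < 0.01), with unchanged waveforms. Verify some slow responders by colliding spontaneous spikes with spikes evoked from cortex. If these checks hold, count slow responders as tagged.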